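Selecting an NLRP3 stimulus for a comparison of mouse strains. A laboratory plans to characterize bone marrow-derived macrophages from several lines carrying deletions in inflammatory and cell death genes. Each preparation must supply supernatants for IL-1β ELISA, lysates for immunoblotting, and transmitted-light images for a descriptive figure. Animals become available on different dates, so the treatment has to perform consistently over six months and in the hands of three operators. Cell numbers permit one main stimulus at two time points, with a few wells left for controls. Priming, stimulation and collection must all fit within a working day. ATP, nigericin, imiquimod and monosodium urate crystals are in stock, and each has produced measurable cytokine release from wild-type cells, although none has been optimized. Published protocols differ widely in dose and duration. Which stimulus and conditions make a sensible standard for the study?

Use ATP, because you need images of cell death mutants. Nigericin can make GSDMD-deficient cells look swollen and necrotic despite active apoptotic caspases, probably osmotically, whereas ATP lets them shrink and fragment.

1. Plate 500,000 day-seven macrophages per well in 24-well plates overnight.
2. Prime with 100 ng/mL ultrapure LPS for three hours.
3. Add 5 mM ATP in Opti-MEM, then image and collect at 45 minutes and three hours, capturing early pyroptosis and delayed death in knockouts.
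4. Run wild type every time, with LPS plus vehicle and MCC950 controls, since ATP itself causes transient blebbing.

The nigericin effect varies between labs, so pilot both stimuli in wild type and, if available, GSDMD knockouts. Confirm the dose, then aliquot single reagent lots for the whole study. Save supernatant for blots, since cleaved caspase-1 is released, and check pro-IL-1β for priming defects.

ATP varies with handling and genetic background, so use neutralized single-use aliquots and background-matched controls. If it is inconsistent, use 10 µM nigericin, which acts quickly and doesn't depend on P2X7 or phagocytosis, and classify death from the blots. Reserve imiquimod for potassium efflux-independent activation and urate crystals for phagosomal damage.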